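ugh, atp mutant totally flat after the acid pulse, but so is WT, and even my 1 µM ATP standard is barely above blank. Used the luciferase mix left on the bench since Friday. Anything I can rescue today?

Quite possibly, yes. The luciferase mix has most likely died on the bench. A 1 µM standard should be far above blank, so the flat traces tell you nothing about either strain yet.

Put any remaining quenched extracts on ice now. Thaw or make fresh mix, and test a blank and freshly diluted 1 µM ATP before using any samples. Include ATP in your final sample buffer too. If the clean standard is bright but that one is dim, acid or extractant is inhibiting the enzyme, so neutralise to about pH 7.8 or dilute tenfold. If both are dim, check that the reader is in luminescence mode with no emission filter, use a white plate and about a second of integration, then try another ATP stock.

Once the standards work, reread the extracts with a new curve. Promptly quenched samples kept cold should be usable. If everything is already in the plate, adding fresh mix may give a rough yes or no, but I wouldn't quantify it. Unquenched cells won't have preserved the ATP transient, so repeat the pulse on spare starved cells, wild type first.

If there's no fresh reagent today, freeze the extracts at −80 °C and start overnight cultures. Freeze the next mix in single-use aliquots, protected from light, if the kit allows.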